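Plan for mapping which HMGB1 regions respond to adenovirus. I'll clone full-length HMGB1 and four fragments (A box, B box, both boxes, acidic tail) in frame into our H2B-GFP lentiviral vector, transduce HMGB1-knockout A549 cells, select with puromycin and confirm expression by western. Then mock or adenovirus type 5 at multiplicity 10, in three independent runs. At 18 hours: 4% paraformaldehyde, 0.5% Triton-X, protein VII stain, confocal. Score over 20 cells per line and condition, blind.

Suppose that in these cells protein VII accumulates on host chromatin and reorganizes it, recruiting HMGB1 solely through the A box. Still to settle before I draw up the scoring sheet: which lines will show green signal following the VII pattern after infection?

All five lines should follow the VII pattern, including the B box and acidic tail. Cloning in frame with H2B-GFP leaves each fragment attached to a histone, which is incorporated into nucleosomes. When VII coats and reorganizes host chromatin, the green signal will move with it whether or not an A box is present. GFP itself has little affinity for chromatin, so any trapping through it would be minor beside this tether.

I need to rebuild the constructs with the inserts replacing H2B, using GFP alone as the negative control and H2B-GFP as the chromatin reference. Then only full-length HMGB1, the A box and the two-box fragment should follow VII.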